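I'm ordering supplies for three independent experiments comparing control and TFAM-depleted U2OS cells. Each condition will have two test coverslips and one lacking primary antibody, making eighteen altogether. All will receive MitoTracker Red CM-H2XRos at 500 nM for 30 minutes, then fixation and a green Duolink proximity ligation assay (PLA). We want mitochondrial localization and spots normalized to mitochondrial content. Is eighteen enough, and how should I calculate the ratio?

Before settling the order, look at where the two halves of your ratio come from. The stain that supplies the denominator goes into the very cells that supply the numerator. Whenever measuring one quantity can alter the other, dividing preserves the error, and more replicates won't remove it.

Your denominator comes from MitoTracker, which at this loading can leave fewer PLA spots to count. Why is unknown, and there is no factor to correct by. TFAM depletion may also change membrane potential, and hence dye uptake, so the shortfall could differ between groups. You might then report altered protein association that really reflects staining.

Keep your eighteen coverslips for counting, but give none of them MitoTracker, including the antibody-omission controls. Add one stained coverslip per condition per experiment, seeded in parallel and taken through PLA with the rest. That makes twenty-four PLA coverslips. The six stained ones provide single-plane localization and mitochondrial volume. If potential differs, seed six more and measure mitochondrial area by immunofluorescence instead.

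For each condition in each experiment, report mean dye-free spots per cell, and then divide that by mean mitochondrial content per cell from the parallel coverslips.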